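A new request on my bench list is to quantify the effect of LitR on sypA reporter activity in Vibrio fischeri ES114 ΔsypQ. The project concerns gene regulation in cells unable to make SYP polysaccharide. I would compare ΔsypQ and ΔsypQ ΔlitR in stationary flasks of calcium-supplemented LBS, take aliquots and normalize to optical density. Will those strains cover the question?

This combination rings a bell. In unshaken calcium cultures, the sypA signal goes up about twofold on losing LitR if sypQ is gone, and very little if it is present. That matters whenever someone deletes sypQ for convenience and then draws conclusions about normal biofilms. For such a claim I would need both backgrounds, with the biofilm cells recovered and lysed.

Our project, though, is about cells that cannot make the polysaccharide. The deletion strains are the population of interest, so they aren't substituting for anything. Whatever makes matrix producers read differently, it cannot make these the wrong cells for this question. They also stay dispersed, so an aliquot represents the flask and optical density is a sound denominator.

I'll go ahead with the two strains in independent replicate cultures, plus a promoterless control. I'll divide the double mutant's normalized activity by that of ΔsypQ and report it as the effect of removing LitR in matrix-deficient cells.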